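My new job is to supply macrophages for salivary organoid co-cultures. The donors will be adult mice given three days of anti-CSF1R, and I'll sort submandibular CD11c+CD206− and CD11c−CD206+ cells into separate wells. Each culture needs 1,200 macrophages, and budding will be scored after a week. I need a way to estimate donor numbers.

I'll be harvesting two kinds of survivor from one treatment. A common developmental requirement doesn't guarantee a common response to short deprivation, so the ranking of populations beforehand may not hold afterwards.

CD11c+ cells start abundant but fall markedly. The rarer CD206+ cells persist in some labs and drop steeply in others, and nobody knows why. Betting on either outcome could leave me with empty wells or wasted mice.

Either subset could be limiting, so I'll calculate both. With illustrative baselines of 24,000 and 3,000, keeping 5% gives 1,200 and 150 cells. Aiming for 1,800 to leave a margin, I'd need twelve donors. If three quarters of the CD206+ cells survive, two donors suffice and CD11c+ cells set the limit. I'll budget for twelve, then finalise after counting each subset per gland in a few treated and isotype mice on our regimen.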